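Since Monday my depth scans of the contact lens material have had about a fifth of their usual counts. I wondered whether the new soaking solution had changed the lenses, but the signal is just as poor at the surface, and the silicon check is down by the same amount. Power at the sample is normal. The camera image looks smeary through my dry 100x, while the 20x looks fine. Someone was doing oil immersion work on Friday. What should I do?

You very likely have immersion oil on the front of the dry 100x. That would smear the image and spoil the focus while leaving the power normal, and the low silicon signal clears your soaking solution.

Tell whoever looks after the instrument, then unscrew the objective and inspect the front lens under a magnifier with glancing light. Blot any oil with lens tissue, then wipe once with fresh tissue barely moistened with the maker's recommended solvent, usually ethanol or isopropanol. Repeat with a new piece each time, since it often takes several passes. A recessed lens is easier with a lint-free optical swab. Don't soak it or rub it dry, and avoid acetone unless the maker allows it. Clean the stage and check the silicon for oil too.

Refit it and repeat the silicon measurement at your usual settings. A sharp image and normal counts mean you're done. If it's still poor, check that the objective is screwed fully home and that any correction collar hasn't been turned. Then measure silicon with the 20x. If that is also below its usual value, check the pinhole, slit and alignment. If only the 100x is bad, it may have oil inside or a damaged front element and needs servicing.

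Repeat the scans taken since Monday rather than rescaling them, because the depth resolution will have suffered too.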